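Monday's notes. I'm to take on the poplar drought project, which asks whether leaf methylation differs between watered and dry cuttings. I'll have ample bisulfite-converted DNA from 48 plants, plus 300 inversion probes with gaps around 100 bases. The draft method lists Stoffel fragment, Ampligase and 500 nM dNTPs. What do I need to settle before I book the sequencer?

The dNTP level comes first. At 500 nM, I could get a smaller fraction of reads carrying poplar inserts than at 5–50 nM, and library yield wouldn't tell me. I'll make 50 nM my starting point, with 100 ng of DNA and 16 hours of filling at 50 °C.

Other labs' outcomes disagree, so I'll sequence paired captures of one leaf sample at 5, 50 and 500 nM. Under five bases between arms means empty. Whichever level gives the best insert fraction and target coverage at matched depth goes to all 48 plants.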